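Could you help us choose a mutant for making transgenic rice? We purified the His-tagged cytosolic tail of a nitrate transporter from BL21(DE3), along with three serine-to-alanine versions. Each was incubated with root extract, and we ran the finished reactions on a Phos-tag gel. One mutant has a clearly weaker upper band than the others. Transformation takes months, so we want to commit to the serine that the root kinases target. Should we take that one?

Your four proteins are four separate bacterial preparations, and you have measured each only after it met the extract. Proteins can leave E. coli already phosphorylated, even without a kinase domain. Your favored mutant might simply have picked up less phosphate in the bacteria. Evidence on how common this is remains sparse, so check before transforming.

1. Run each stock, with and without alkaline phosphatase, on Phos-tag and ordinary gels. Look for a slow band that is specific to Phos-tag and declines with phosphatase.
2. If you find one, treat the preparations with untagged phosphatase until it fades no further. This also frees occupied sites. Omit the treatment if the kinase requires a priming phosphate.
3. Remove the enzyme by repurifying on Ni-NTA, dialyze into kinase buffer lacking phosphate and EDTA, and inspect the bands again.
4. Repeat the assay with one root extract, giving every variant its own time-zero and no-extract lanes.
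5. Calculate slow/(slow + fast), and subtract each variant's time-zero value from its final value.

Choose a mutant whose net gain is reproducibly below that of the wild-type tail.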